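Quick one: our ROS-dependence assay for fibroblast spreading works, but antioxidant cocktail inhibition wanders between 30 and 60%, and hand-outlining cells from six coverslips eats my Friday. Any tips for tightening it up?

The likeliest source of the wandering is antioxidant decay, followed by timing, and the outlining can be automated.

1. Make the cocktail fresh or from single-use aliquots, and check its pH, since N-acetylcysteine and ascorbic acid acidify medium.
2. Standardise time in suspension, pretreatment and time to fixation, staggering coverslips. Keep coating and harvest confluence constant too.
3. Stain with phalloidin and DAPI, seed sparsely, and let CellProfiler find nuclei, grow outlines from them and measure area. Check it against one hand-scored set, especially the rounded cells.
4. Take the median of at least 100 cells per coverslip and normalise to that day's vehicle.

Plot raw areas from your old runs first. Drifting controls point to cells, coating or timing, while drift only in treated cells implicates the cocktail.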